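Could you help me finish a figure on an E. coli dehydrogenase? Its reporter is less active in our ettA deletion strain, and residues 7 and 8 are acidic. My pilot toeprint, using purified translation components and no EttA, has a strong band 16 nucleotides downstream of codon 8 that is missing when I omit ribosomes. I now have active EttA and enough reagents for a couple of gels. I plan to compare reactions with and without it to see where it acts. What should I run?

Toeprinting reports only those ribosomes that remain attached to the message. That causes trouble when an acidic peptide destabilises them, because a real obstacle can then leave no band. Such cases call for the ATPase-deficient mutant EttA-EQ2 to capture the complex. Your pilot, however, already has a strong ribosome-dependent band at the motif without any factor. You have a visible stall to follow, so your planned comparison is right and you need no trapping mutant.

1. Prepare your native template and a control with residues 7 and 8 neutralised, using asparagine for aspartate and glutamine for glutamate. This tests whether the pair causes the stop.
2. Translate each with buffer or active EttA, starting at 5 µM. Use the protein's storage buffer for the blank, and match incubation times across these four reactions.
3. Add a retapamulin or thiostrepton reaction for each template. This marks initiation and confirms that the altered message still loads ribosomes.
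4. Keep your ribosome-free controls, which expose stops caused by the RNA itself, and run sequencing ladders beside them.
5. Extend the primer, resolve the products and assign the P-site codon about 15–16 nucleotides upstream of the band.

Read the two buffer lanes first. If the band disappears on the neutralised template, it is specific to the motif. Then compare the native lanes. Clearance by active EttA indicates a stable stall that the factor rescues, which is the result your figure needs. If the band survives neutralisation, do not attribute it to the acidic pair. If EttA leaves it unchanged, you have not shown rescue of that stall, and should check that your preparation is active.

Finally, change the two residues individually in your reporter. The P site can fall on an acidic codon or next to it, so position alone will not tell you which residue is responsible.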